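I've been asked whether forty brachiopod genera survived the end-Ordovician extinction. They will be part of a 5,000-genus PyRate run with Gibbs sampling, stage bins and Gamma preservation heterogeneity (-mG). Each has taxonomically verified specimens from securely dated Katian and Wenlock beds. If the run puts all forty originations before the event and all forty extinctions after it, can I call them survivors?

The usual objection would be misidentified younger fossils, but these specimens are verified.

What gives me more pause is relying on one run, whose internal precision can't reveal how another would differ. Two crop spectrometers can each read consistently while disagreeing about the same canopy. Large Gibbs analyses with -mG can likewise look settled at very different preservation rates, probably because they mix poorly, and mine might too.

To change my answer, though, that would have to move a lifespan's endpoint across the event. PyRate requires each lifespan to contain the genus's occurrences. Katian beds predate the extinction and Wenlock beds postdate it, so every permissible lifespan crosses it, whatever the preservation rate.

I can list all forty as survivors, citing the fossils that establish it. This question needs no further chains or change of model.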